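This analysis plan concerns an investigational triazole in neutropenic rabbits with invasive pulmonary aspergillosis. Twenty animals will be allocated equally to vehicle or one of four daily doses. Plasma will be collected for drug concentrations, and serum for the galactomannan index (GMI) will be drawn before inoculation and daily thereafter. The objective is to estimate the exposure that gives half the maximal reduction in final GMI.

Allocation will not proceed until baseline results have been reviewed. Uninfected rabbits can carry persistently high GMI, resembling nonresponders and biasing the exposure estimate upward. Subtraction is unreliable, and late exclusion depletes groups.

Serum will therefore be assayed before catheterization and again within 24 hours before inoculation. Animals confirmed on fresh serum at or above 0.5, a cutoff to be verified locally, will be replaced. Because their frequency is uncertain, initial results will guide reserve orders. Only post-inoculation samples will await batch testing, and positivity first arising then will not justify exclusion.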